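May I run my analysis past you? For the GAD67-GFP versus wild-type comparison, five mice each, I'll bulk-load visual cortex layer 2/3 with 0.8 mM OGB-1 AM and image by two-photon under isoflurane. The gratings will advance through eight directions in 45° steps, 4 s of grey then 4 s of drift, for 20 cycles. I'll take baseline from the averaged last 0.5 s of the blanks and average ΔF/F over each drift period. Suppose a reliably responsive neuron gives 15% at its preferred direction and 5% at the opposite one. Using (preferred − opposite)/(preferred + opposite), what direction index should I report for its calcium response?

The arithmetic gives 10/20, so I want to check whether the timing or the dye would distort either input. Because the directions advance in a fixed order, any fluorescence left from one grating enters the following baseline systematically. Somatic OGB-1 signals decay with a time constant of roughly one second, and the baseline window begins 3.5 s after the drift stops. That leaves about 2–3% of the preceding signal, or roughly 0.4 percentage points of ΔF/F after a 15% response.

Averaging across blanks makes this smaller, since most follow weaker responses. If the mean response is roughly 6%, the baseline is raised by about 0.15 points. Restoring that to both responses gives 10/20.3, or 0.49. Even a two-second decay would bring it only to about 0.46. The preferred and opposite stimuli are also 32 s apart, so neither carries into the other.

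Next I wonder about saturation, which would compress the preferred response most. A single spike typically gives a few percent to around ten percent in a bulk-loaded soma, while strong bursts can give several tens of percent. A 15% mean is within the useful range. Brief peaks may be somewhat compressed, but that matters mainly when translating the result into firing rates, and the quantity wanted here is the calcium response.

Finally, GFP adds steady green fluorescence to the labelled interneurons in the GAD67-GFP mice, reducing their ΔF/F. It scales both directions equally, however. Even doubling the resting fluorescence would turn 15% and 5% into 7.5% and 2.5%, leaving the ratio unchanged for a reliably responsive cell.

I would report a direction index of (15 − 5)/(15 + 5) = 0.50, meaning that this neuron's calcium response is three times as large in its preferred direction as in the opposite one.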